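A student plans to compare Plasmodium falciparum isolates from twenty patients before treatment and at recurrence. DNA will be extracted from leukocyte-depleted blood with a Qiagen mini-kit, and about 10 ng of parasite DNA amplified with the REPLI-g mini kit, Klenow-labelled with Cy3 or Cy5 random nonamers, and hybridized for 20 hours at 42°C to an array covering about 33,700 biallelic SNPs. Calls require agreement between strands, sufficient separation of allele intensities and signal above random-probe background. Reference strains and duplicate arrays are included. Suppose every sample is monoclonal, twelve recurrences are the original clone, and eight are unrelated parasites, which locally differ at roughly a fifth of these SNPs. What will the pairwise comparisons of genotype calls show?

The comparisons will fall into two clearly separated groups. Twelve pairs will be nearly identical, indicating recrudescence of the original clone. Eight will differ at about 20% of the SNPs called in both samples, indicating new infections. That would be roughly 6,700 differences if every site were called.

Whole-genome amplification could in principle introduce errors or uneven coverage, but neither should blur this separation. Ten nanograms of parasite DNA is roughly 400,000 genome copies, and the phi29 polymerase in REPLI-g proofreads, so a copying error at any site will make up a negligible share of the product. Poorly amplified regions will mostly fail the calling filters and become missing data. Because each sample is haploid and monoclonal, there is also no second allele to drop out.

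Even a miscall rate of 1% per sample would make identical pairs differ at only about 2% of sites, far below 20%. The duplicate arrays and reference strains will show the actual technical error, and the twelve matching pairs should sit close to that level.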